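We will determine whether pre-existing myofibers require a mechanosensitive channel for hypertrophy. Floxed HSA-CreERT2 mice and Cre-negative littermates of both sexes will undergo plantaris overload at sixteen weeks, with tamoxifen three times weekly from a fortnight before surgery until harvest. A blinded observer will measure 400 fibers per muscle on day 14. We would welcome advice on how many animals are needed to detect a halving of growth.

Sample size depends on what the contrast measures, and yours assumes that a tool selective in resting tissue stays selective after surgery. Disturbance can bring other cells within a marker's reach, while sham controls give no warning. Spinal cord researchers meet this with CC1, an antibody for myelin-forming cells that, for unknown reasons, can also stain neurons after injury.

In your muscles, activated satellite cells will produce progeny that express skeletal actin. Continued tamoxifen appears to cause deletion in these cells, probably before fusion. Since blocking fusion can remove over half of fiber growth, a progenitor defect could supply your entire effect. More mice would only make the misattribution more convincing.

HSA-CreERT2 can be taken as fiber-specific only with satellite cells quiescent. Give five daily doses on days −18 to −14 and none thereafter. Not every lab finds this problem, so budget a day 3–7 cohort to test recombination in sorted myogenic cells, including differentiating ones. Measure re-expression by in situ hybridization, and estimate the unrecombined fraction of myonuclei as 1 − e × N0/N1, where e is initial recombination efficiency and N0 and N1 are nuclei per fiber in sham and overloaded muscle. Then set group sizes, allowing for that dilution of the knockout.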